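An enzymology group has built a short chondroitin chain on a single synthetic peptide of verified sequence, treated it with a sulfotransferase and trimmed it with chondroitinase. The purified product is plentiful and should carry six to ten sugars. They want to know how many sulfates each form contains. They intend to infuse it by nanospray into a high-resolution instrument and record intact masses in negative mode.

An intact mass is the sum of peptide, sugars and sulfates, so counting sulfates requires knowing the peptide. In a biological digest, that means sequencing it, which negative mode does poorly. There, a positive-only run is preferable, since gentle ionization appears to preserve most sulfate even though HCD strips it. Here the peptide is already known and material is abundant, so the planned negative-mode measurement is appropriate.

An ion that has lost z protons has the neutral mass M = z × (m/z + 1.00728). Use the monoisotopic peak, and subtract 21.9819 Da for each sodium replacing a proton.

Trimming leaves an unsaturated hexasaccharide contributing 993.2809 Da, plus k further disaccharides of 379.1115 Da each. Every sulfate adds 79.9568 Da. Rearranging that sum gives:

s = (M − peptide − 993.2809 − 379.1115k)/79.9568

Include any tags or other modifications in the peptide mass. Try k from zero to two, and accept the integer s that fits within 10 ppm. Keep the source gentle, and confirm that lowering its voltages does not shift the distribution toward heavier forms.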